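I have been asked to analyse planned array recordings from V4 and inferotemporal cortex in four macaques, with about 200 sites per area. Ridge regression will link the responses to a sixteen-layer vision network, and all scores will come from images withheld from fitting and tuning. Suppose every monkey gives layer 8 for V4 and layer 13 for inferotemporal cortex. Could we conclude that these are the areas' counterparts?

Overfitting is the obvious worry, but the withheld images take care of that. What bothers me is that four confirmations would all pass through one way of measuring resemblance. When an influential decision is common to every repeat, its contribution never appears in the scatter, and detailed labels look firmer than they are.

I remember this from plankton RNA, where an apparent seasonal switch in feeding can come or go with the reference database, probably because gaps in the reference pass for unexpressed genes. Resampling reads cannot uncover that.

My database is regression. It can give zero weight to features the monkey lacks, whereas representational similarity analysis (RSA) lets those features lower a layer's score. In human auditory imaging, that swap shifts best layers far more than changing listeners does. For macaque arrays I only suspect it, and cannot predict the direction, but I could be presenting regression's preferences as anatomy.

So I will also run RSA, using one minus the Pearson correlation between response patterns for every image pair. I will compare the gap between metrics with the spread across monkeys under each. If both choose 8 and 13, I can name them as best matches. If each reliably chooses its own pair, I will show both and claim only that inferotemporal cortex matches deeper layers, provided both say so.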